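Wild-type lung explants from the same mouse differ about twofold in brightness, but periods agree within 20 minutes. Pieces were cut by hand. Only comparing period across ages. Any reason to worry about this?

No, a twofold difference in brightness is normal for hand-cut lung, and periods agreeing within 20 minutes is good reproducibility. Brightness depends on the size and thickness of each piece, how much airway it contains and where it sits under the detector. Period doesn't depend on that scaling as long as the rhythm is well above background, so there's no need to normalise or to cut more precisely.

For the age comparison, a few other things matter more:

- Treat the mouse as your replicate, averaging its pieces to give one period per animal.
- Run the ages side by side in the same medium batch, since small differences between runs could look like an age effect.
- Detrend and fit every trace the same way, dropping the first 24 hours and using the same window of four or five cycles.

Carry on cutting as you are.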